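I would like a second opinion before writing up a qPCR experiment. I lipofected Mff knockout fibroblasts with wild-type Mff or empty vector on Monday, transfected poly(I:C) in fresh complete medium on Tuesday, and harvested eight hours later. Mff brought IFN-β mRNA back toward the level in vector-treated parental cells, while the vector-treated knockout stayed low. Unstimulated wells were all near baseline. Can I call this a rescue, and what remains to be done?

This pattern arises when newly made Mff lets MAVS cluster and signal after the cell detects poly(I:C). Wild-type add-backs can fail after prolonged drug selection, when Mff becomes excessively phosphorylated at its AMPK site. Your cells expressed it for just one day, so that concern does not apply, and you can read this as a rescue. Your unstimulated wells also show that plasmid DNA alone does not explain the signal. Repeat with independent transfections, normalize to a reference gene, and report the comparison with the empty-vector knockout.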